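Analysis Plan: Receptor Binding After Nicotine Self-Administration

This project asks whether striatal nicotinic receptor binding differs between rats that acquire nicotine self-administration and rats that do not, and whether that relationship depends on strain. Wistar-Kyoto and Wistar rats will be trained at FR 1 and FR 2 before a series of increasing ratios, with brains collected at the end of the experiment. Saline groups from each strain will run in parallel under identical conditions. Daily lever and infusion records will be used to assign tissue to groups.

Tissue labels will be finalized after escalation. Assigning them at FR 2 could place slow discriminators with substantial nicotine intake among non-acquirers, overstating strain differences in acquisition and distorting the binding comparison.

Training will be scored over rolling three-session windows. In place of a fixed cutoff, mean infusions must exceed the strain-matched saline group's upper 95% confidence limit for the same sessions (mean + t × SD/√n, for n controls and n − 1 degrees of freedom). Discrimination is defined as mean active presses at least double inactive presses.

Catheter failures will be excluded. All remaining rats satisfying intake will undergo escalation, regardless of discrimination, and labels will follow these rules:

- Early acquirers satisfy both criteria by the end of FR 2.
- Late acquirers satisfy intake in training and discriminate across three consecutive escalation sessions. Their intake is not reassessed, since price lowers it.
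- Non-acquirers have low training intake or never discriminate.

The primary analysis will pool early and late acquirers. Because this classification has had limited testing, we will repeat the binding analysis without late acquirers and report their number per strain.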